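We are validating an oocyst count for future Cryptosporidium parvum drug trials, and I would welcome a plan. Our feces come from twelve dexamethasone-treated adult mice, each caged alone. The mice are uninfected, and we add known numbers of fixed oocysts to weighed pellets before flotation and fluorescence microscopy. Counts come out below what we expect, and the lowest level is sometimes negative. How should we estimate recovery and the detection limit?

Run a standard spike-recovery experiment and leave the donors' housing as it is. Single caging becomes a concern when immunosuppressed mice carry the infection, because they can shed much less than grouped animals. Your oocysts come from a pipette, so there is no infection for isolation to weaken. Look for the shortfall in spiking, processing or counting.

Recount the stock first. Then prepare blanks and about five spike levels spanning your working range, spreading each donor's feces across levels. Process them identically and read the slides blind.

Calculate percent recovery as 100 × oocysts counted ÷ (oocysts added × fraction of the sample examined). Report its mean and variability at each level. If recovery is poor, examine the discarded fractions to locate the loss.

For the detection limit, run about twenty replicates at each of several low levels, fit detection probability against log spike, and estimate where it reaches 95%. Occasional negatives below that point are expected. Fixation can alter flotation, so confirm recovery with oocysts handled as your trial samples will be.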